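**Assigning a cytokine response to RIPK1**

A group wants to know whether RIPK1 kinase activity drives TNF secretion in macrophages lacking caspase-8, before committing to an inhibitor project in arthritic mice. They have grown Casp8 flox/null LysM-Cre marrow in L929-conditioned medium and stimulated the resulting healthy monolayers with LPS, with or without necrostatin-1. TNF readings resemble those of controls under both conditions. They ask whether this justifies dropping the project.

That decision requires cells that actually lack caspase-8, so first check by PCR and immunoblot. When one excision eliminates the gene, progenitors may die early, leaving undeleted macrophages that respond normally.

Repeat with flox/flox LysM-Cre marrow in 100 ng/mL recombinant M-CSF, alongside Cre-negative littermate cultures. Requiring two excisions may postpone loss until cells tolerate it. Grow them without necrostatin-1, which suppresses the phenotype, and add it at 30 µM only to parallel wells at stimulation. The timing explanation is unproven and laboratories' results differ, so verify yield and deletion before judging the inhibitor.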